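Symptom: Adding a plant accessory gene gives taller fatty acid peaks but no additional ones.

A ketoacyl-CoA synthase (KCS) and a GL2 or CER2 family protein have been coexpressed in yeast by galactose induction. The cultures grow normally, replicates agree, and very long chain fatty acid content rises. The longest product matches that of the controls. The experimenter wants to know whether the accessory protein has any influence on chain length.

Possible cause: The expression regime may be limiting the profile. Under GAL1 for 48 hours, a maize pair can roughly double existing products yet fall two carbons short of what it makes under constitutive expression. Taller peaks alone therefore do not establish a role confined to quantity.

Remedy: Repeat the assay as below, giving priority to steps 2 and 4.

1. Check that the KCS is a close relative of CER6.
2. Drive each gene from the GPD (TDH3) promoter on a high-copy plasmid.
3. Introduce the pair into a wild-type diploid that retains its own elongase. Prepare empty-vector, KCS-only and accessory-only controls in that strain.
4. Culture everything at 30°C in selective glucose medium for a full 72 hours. The effects of promoter, carbon source and time have not been separated, so a partial switch may fail.
5. Verify with standards that small amounts of 30:0 and longer acids can be seen.
6. Evaluate length independently of yield. A longer species unique to the pair supports extension.
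7. Confirm the finding in a second diploid background.

If there is still no new peak: Keep the ceiling provisional. State the promoter, medium, time and host, and note that these may mask extension. To examine the conditions individually, test GAL1 on galactose against GPD on each sugar, with harvests at 48 and 72 hours.

Fixes to avoid: Do not rely on haploids lacking ELO3, or on rescued haploids lacking both ELO2 and ELO3. They can stay negative even under GPD, for reasons that remain unresolved. Detecting the transcript or protein does not validate such a negative.

Scope: This remedy is supported for maize proteins, while Arabidopsis pairs can work with galactose. Any new product may depend on the mixture of yeast and plant components and does not demonstrate binding. Check the biological conclusion with plant mutants or complementation.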